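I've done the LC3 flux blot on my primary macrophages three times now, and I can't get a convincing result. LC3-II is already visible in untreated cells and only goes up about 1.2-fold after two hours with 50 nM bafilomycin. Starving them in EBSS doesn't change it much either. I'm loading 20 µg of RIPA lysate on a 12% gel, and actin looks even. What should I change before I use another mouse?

I'd change the bafilomycin treatment first. Two hours at 50 nM may not fully block a macrophage's large lysosomal compartment, or allow much LC3-II to accumulate. Visible basal LC3-II is normal, and EBSS alone can leave it unchanged because starvation increases both production and degradation. The comparison you need is EBSS with and without bafilomycin.

In order, I'd work on these:

- Establish a saturating block. Try 100 and 200 nM from a fresh aliquot for two and four hours, with 50 µM chloroquine as an independent check. Choose the lowest dose at which LC3-II plateaus and the cells look healthy. If LysoTracker staining survives bafilomycin, the block is incomplete.
- Make sure the blot can show a difference. Run 5, 10 and 20 µg of leftover lysate, since saturation compresses fold changes and makes actin look even. Use a 15% or gradient gel, 0.2 µm PVDF and 20% methanol in the transfer buffer. Normalise LC3-II to total protein rather than LC3-I. For new samples, lyse directly in SDS sample buffer and heat promptly, as LC3 keeps poorly through freezing and thawing.
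- Settle the baseline. Rest the cells overnight after replating, wash away dead cells, and refresh the medium about two hours before treatment. Engulfed debris can put LC3-II on phagosomes, and bafilomycin inhibits that lipidation, potentially masking a rise on autophagosomes.
- Include a dependable inducer. Use 250 nM Torin 1, and wash two or three times before EBSS to remove residual amino acids. Loss of phospho-S6K confirms that mTORC1 switched off.

You can sort out the blot with existing lysates and test the drugs on RAW 264.7 cells without using a mouse. Then run fed, EBSS and Torin conditions, each with and without bafilomycin. If you use bone marrow macrophages, freeze spare marrow for repeats.

If Torin gives a clear bafilomycin-dependent increase while fed cells stay at 1.2-fold, the assay works and basal flux is simply low. If the blots remain marginal, count LC3 puncta or measure saponin-resistant LC3 by flow, both of which need fewer cells.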